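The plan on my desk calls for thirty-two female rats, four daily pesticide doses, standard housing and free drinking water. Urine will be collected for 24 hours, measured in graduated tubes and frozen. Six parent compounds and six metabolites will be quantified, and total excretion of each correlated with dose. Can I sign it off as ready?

One step is taken on trust: it corrects for a disturbance that may already be small. If there is little to cancel, folding in a second measurement mostly adds that measurement's mistakes.

Total excretion folds in tube volume, collection losses included, although a day's pooling under standard housing has probably dealt with much of the dilution. We could report weaker correlations than the samples really offer.

That can happen to most analytes in a mixed rat panel. Evidence is limited, but even polar metabolites may gain no more than about 0.06 in R², and some lose.

The animal work can proceed, but I'll amend the analysis to make concentration primary. After checking volume against dose, we'll compare both fits for each analyte, resampling rats within groups, and use totals only where the interval clearly favours them.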